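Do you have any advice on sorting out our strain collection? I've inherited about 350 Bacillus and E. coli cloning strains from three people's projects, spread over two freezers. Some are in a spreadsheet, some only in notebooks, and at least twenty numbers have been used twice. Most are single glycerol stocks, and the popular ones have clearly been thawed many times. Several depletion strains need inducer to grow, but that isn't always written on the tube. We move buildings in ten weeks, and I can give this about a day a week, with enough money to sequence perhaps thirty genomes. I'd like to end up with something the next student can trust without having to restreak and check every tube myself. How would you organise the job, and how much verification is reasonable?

I'd catalogue everything, but verify only what matters most.

1. In weeks 1 to 3, give every tube a new unique number, recording its old label, owner, location, genotype, antibiotics, inducer and verification status. Ask the previous owners about duplicates now.

2. In weeks 4 to 7, restreak about 60 popular, irreplaceable or depletion strains. Check markers and diagnostic PCRs, then freeze master and working stocks. Keep depletion strains on inducer, test their dependence and label the tubes.

3. By week 7, submit about 25 key Bacillus strains for sequencing, including parents and heavily used depletion strains, which accumulate suppressors. Reserve five slots for surprises. E. coli clones need only plasmid sequencing.

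4. Use the remaining weeks for repeats, then move masters and working stocks separately on dry ice.

Mark the rest "unverified, check on first use", and have everyone scrape stocks without thawing.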